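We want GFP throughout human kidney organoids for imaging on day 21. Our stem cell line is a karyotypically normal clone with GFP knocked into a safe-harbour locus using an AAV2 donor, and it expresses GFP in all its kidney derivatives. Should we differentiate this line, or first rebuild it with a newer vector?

Best answer: A culture workhorse is mentioned alongside a demanding target tissue, which might give a reader pause. Carriers that serve well in one cell type can reach few cells in another. When AAV is added to kidney organoid medium, for instance, AAV2 labels weakly, and AAV6 is the capsid to start with because it gives fluorescence almost throughout.

That difference matters only if particles have to transduce the kidney cells. Yours inherit GFP from a single founder cell, and the capsid's job ended when the clone was made. Rebuilding would merely give you another line carrying the same gene. Differentiate the clone you have by your usual protocol, add no vector, and image on day 21.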